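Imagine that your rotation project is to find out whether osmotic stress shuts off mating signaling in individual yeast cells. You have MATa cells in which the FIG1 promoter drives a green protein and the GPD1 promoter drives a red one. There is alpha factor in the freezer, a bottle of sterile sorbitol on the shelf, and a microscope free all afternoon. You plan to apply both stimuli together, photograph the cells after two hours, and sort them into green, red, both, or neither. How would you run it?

Your most important decision comes before you touch the microscope. Leave the sorbitol on the shelf and use potassium chloride. Sorbitol looks gentle, and alone it usually is. But at 1 M, with 10 µM alpha factor, expect it to kill about a third of your cells in two hours. In 0.75 M KCl, expect nearer one in twenty. Dead cells stop making reporter and can glow red, so you would file them under "red" and conclude that stress had shut mating off.

Start by making normal-strength synthetic complete medium with 1.5 M KCl, which is 1.12 grams per 10 mL, and 20 µM alpha factor. Mix it with an equal volume of log-phase culture. That gives you 0.75 M and 10 µM.

Next, pilot four tubes: untreated, pheromone alone, salt alone, and both. Stain samples with 0.01% methylene blue before treatment, at two hours, and at the end. Count several hundred cells per condition and divide the blue ones by the total. If the two-hour loss with both is far above one in twenty, use the single treatments to decide which dose to lower. For a milder shock, use 0.5 M final KCl.

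When you analyze fluorescence, remove dead cells by a criterion independent of your reporters, and say what fraction you removed. Put reporter-free cells through the same treatments, because any red they show cannot be reporter.

Keep imaging for about three hours. Salt can delay mating induction by roughly half an hour, though your fluorescent protein may have its own timing, and an early snapshot confuses late with off. If a separate silent or red-only group appears, check first whether it is alive.

Finally, these expectations rest mainly on one strain background, and nobody has settled whether sorbitol harms or KCl protects. Repeat the viability count whenever you change strain, dose, salt, or order of addition.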